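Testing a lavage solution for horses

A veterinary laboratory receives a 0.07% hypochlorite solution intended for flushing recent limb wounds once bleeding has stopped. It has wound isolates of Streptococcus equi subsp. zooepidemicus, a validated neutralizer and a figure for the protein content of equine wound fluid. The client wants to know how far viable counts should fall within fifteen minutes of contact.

Chlorine's activity depends more on the kind of organic matter present than on total protein. Sparse albumin exaggerates killing relative to exudate, whereas albumin with erythrocytes can suppress it excessively. Peptides make a closer imitation.

Suspend the isolate in broth containing 15 g/L casein peptone and 5 g/L each of soy peptone and sodium chloride. Mix equally with 3 g/L albumin, and after two minutes add four times the combined volume of lavage. Neutralize and count at 1, 5 and 15 minutes. The recipe rests on limited human data, so check it against equally diluted equine exudate.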